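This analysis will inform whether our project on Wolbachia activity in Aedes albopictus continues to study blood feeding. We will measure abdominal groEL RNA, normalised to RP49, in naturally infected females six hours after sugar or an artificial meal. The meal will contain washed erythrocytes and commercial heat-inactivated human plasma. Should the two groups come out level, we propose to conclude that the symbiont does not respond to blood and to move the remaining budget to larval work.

A level result will not be sufficient to redirect the project. Under these conditions, Wolbachia transcripts rise above sugar-fed levels after unheated plasma and fail to rise after heated plasma. The proposed comparison would therefore look flat even though the symbiont responds to blood.

We will buy one lot of unheated plasma and heat half at 56°C for 30 minutes. Each portion will be mixed with the same washed erythrocytes, 500 μL to 500 μL. One cohort will be divided among these meals and sugar, with four pools of five abdomens collected per diet at six hours.

For each pool, we will calculate ΔCt as groEL Ct minus RP49 Ct. We will estimate unheated versus sugar, heated versus sugar, and unheated versus heated, each with a confidence interval. The last contrast tests the effect of heating directly. Any statement about bacterial numbers will require DNA qPCR as well.

We will report the meals separately and move the budget only if the unheated-versus-sugar interval also excludes a response large enough to pursue.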